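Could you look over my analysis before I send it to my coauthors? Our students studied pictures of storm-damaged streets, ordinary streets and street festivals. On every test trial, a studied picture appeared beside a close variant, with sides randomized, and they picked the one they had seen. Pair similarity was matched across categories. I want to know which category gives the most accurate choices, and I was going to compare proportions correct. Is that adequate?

Yes, it is. Close variants cause a scoring problem when they appear alone for an old/new judgment. A person who cannot bring the original to mind then says "new" and earns the same credit as one who noticed the alteration. That design calls for a "similar" response with its own score.

Your students chose between the original and its variant on every trial. Someone who remembers nothing has to guess and will be right about half the time, so forgetting cannot pass for a run of successful rejections. Keep your plan.

First, divide correct choices by total trials for each student and category. Next, compare those proportions with a repeated-measures ANOVA, followed by paired comparisons corrected for multiple testing. Report means and confidence intervals, with chance marked at 0.5.

Describe the outcome as accuracy in choosing the studied picture over its variant. If you go on to attribute a difference to valence, check independent arousal ratings first, because storm damage may be more arousing than your other scenes.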